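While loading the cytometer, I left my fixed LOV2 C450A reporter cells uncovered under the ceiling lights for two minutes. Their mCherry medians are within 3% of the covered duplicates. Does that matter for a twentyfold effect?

No, it doesn't matter. Fixed cells can't change their reporter expression, and two minutes of room light won't appreciably bleach mCherry. A 3% difference is ordinary variation between duplicates and negligible beside a twentyfold effect, so use the data as they are.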